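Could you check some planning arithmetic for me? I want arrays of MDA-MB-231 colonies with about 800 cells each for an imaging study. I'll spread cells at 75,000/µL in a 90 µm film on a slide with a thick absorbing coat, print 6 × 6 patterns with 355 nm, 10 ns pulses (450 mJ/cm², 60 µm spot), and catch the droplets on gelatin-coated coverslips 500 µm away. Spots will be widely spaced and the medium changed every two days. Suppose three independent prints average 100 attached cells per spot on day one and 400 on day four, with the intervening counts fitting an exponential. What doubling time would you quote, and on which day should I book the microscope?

Going from 100 to 400 cells represents two doublings in 72 hours, or 36 hours each. Both counts refer to attached cells after printing, so transfer efficiency and initial losses do not enter the ratio.

What might not cancel is printing injury, since day-one cells are freshly printed while later cells have recovered. Ultraviolet light, heat or shear could damage DNA and cause arrest. However, the thick coat absorbs the ultraviolet, and heat travels only roughly 0.1 µm or less during the pulse, compared with a 90 µm film. Shear mainly causes early membrane damage and cell loss. Injury sufficient to spoil the forecast would have to stall many cells after two steady doublings, which is unlikely given exponential growth at a plausible rate for this line.

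Later colonies are also more crowded, but these motile cells have room to spread and regular feeding, so one further doubling is a modest extrapolation.

The doubling time to quote is about 36 hours. Colonies should reach 800 cells at day 5.5, or 36 hours after the day-four count. If counts are made in the morning, book the evening of day five. At the usual counting hour, expect roughly 630 cells on day five and 1,000 on day six.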